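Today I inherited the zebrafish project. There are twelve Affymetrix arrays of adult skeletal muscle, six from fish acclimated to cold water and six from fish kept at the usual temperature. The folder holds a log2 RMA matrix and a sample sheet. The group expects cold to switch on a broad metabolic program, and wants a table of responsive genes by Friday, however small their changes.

Unchanged genes keep roughly their place in the brightness order even when a chip's intensity scale bends. I can therefore use them to measure any bend that survived RMA. A mostly upward response makes one more likely, and testing straight away could fill my table with small, consistent artifacts.

So I'll first plot log difference (M) against average log intensity (A), between groups and for each chip against a reference r, each gene's mean with 25% trimmed from either end. If the clouds follow zero, I'll simply test.

If they curve, I need one shared set of stable genes, since fitting everything could erase real induction. From the N noncontrol probe sets, I'll drop the (N − 5000)/4 whose within-chip ranks vary most across chips, doing this four times and re-ranking each time. For each chip's values x, I'll fit lowess (span 0.25) to x − r against (x + r)/2 on the 5,000 survivors, then subtract the interpolated curve from every gene.

Before sending anything, I want flatter plots, lower replicate variance and a comparison of both gene lists.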